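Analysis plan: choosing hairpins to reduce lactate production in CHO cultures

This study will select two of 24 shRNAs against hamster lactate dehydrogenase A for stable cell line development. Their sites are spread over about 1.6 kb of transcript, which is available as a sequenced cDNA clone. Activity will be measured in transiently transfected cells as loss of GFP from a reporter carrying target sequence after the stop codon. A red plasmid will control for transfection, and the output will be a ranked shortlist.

Each hairpin will be scored against a separate reporter fragment of about 400–650 bp containing its site. The whole cDNA will not be used for ranking, because long inserts can make effective hairpins appear mediocre. Sites far from the GFP junction tend to suffer more, so sharing one reporter does not cancel the error.

**Constructs.** All sites will be mapped, and regions without sites omitted. Native fragments will keep sites close to GFP, with a few dozen bases on either side. Adjacent fragments will overlap at a target wherever feasible. Each will be inserted in the sense orientation immediately after the GFP stop codon of a common backbone.

**Transfections.** Wells will receive a hairpin, its corresponding reporter and the untargeted red plasmid. Empty-vector and non-targeting controls will be run for every fragment, since inserts can affect brightness.

**Endpoint.** Flow cytometry will take place at 48 hours. Each colour's index is the percentage of positive cells times their geometric mean fluorescence.

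Knockdown (%) = 100 × [1 − (G/G₀)/(R/R₀)]

G and R are the green and red indices, and G₀ and R₀ are the same fragment's empty-vector values.

**Diagnostics.** Support for this fragment range is narrow and does not come from hamster sequences. We will therefore plot knockdown against junction distance and compare shared targets between fragments. A downward trend or a disagreement will trigger retesting closer to GFP. No numerical distance correction will be applied, because the relationship is too scattered.

**Selection.** Preference goes to hairpins exceeding roughly 75% knockdown with R/R₀ close to one, as a shifted red signal suggests nonspecific effects. Candidates separated by less than the disagreement between fragments will be tied. Because fragments may fold differently, finalists must also reduce the endogenous CHO transcript.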